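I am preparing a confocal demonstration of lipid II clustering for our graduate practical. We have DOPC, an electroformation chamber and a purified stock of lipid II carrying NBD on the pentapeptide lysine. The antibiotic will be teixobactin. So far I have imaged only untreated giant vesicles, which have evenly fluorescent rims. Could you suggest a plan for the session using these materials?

Your existing probe suits this job. A dye on the lysine can conceal clustering when a ligand engages the pentapeptide, and for such ligands, or uncharacterised ones, you would label the far end of the lipid tail. You are using teixobactin, however, which is known to leave the stem free in membranes, so there is no reason to make another probe.

1. Electroform DOPC vesicles with about 0.4 mol% of your labelled lipid II in 300 mM sucrose.
2. Coat the slides with BSA, and prepare several concentrations of teixobactin in 300 mM glucose. Include a sample without antibiotic.
3. Add the vesicles and let them settle.
4. Excite at 488 nm, keeping the settings the same for every sample.
5. Have the students look for bright patches that are absent from untreated vesicles.

They can read those patches as clustering of lipid II. Remind them that the fluorescence follows the lipid, so these images alone establish neither that teixobactin oligomerises nor how it kills bacteria.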